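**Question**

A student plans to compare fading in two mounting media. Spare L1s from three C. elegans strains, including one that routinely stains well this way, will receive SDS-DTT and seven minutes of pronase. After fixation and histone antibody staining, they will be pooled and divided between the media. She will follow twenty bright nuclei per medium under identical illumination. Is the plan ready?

**Model answer**

Unequal starting material is the usual objection, but both media receive the same pool.

The plan does apply one opening treatment to samples that may resist it differently, and poorly opened samples read low. Coarse cellulose similarly yields too little sugar, probably because acid enters it slowly. Some worm strains need 15–30 minutes of pronase, so two of these could stay dark.

That misleads only when darkness is interpreted as missing antigen. She is measuring the fading of dye already bound, and the dependable strain supplies bright nuclei to both media. Unopened larvae never enter the measurement. She should keep the seven-minute digest and compare the fading curves as planned.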